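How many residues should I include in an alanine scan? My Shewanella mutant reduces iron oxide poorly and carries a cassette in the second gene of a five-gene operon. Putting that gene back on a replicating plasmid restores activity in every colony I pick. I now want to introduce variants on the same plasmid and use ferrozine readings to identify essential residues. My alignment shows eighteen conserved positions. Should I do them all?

First establish that your readings depend on the plasmid's protein. The cassette may silence genes three to five, and your plasmid could reactivate them by crossing into the chromosomal copy of gene two. A dead variant could then look functional. Recombination could also rebuild a wild-type gene. Consistent colonies are no protection, since all can regain downstream expression.

Run RT-qPCR for genes three to five on your ferrozine cultures, including wild type, mutant, empty vector and rescued clones. In the rescued clones, look for integration by vector-to-chromosome junction PCR and for cassette loss with primers outside the cloned region. This mechanism rests on limited, indirect evidence, so those tests are how you learn whether it applies to you.

If activity recovers with the later genes still silent, gene two suffices. Scan all eighteen, repeating the checks on variants that rescue.

If the later genes come back on, build an unmarked in-frame deletion, verify downstream expression, and supply gene two from a distant site with minimal shared sequence. Start scanning once that system shows both the defect and its rescue.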